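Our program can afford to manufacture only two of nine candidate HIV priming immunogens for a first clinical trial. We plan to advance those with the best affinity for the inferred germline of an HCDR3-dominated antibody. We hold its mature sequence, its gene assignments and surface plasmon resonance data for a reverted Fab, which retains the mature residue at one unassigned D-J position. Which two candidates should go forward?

The ranking is useful only if the Fab resembles the participants' precursors, so consider where those come from. Each arises by independent trimming and joining of D and J, with added nucleotides. A boundary residue can thus come from D, J or the additions, and its frequency sums over all those routes. The commonest need not be the mature residue or the original donor's ancestral one. Your retained residue may also inflate affinity.

Unexposed repertoires sample this process directly. Search deep data from several people for the reverted D motif through the anchored HCDR3 end, preserving spacing, with a wildcard at the unassigned site. Leave the V-D junction open and begin at the antibody's HCDR3 length. Counting clonotypes once per donor gives:

frequency of a residue = matches carrying it / all matches.

Take the maximum and confirm that it holds when any donor is omitted. If it differs from yours, rebuild the Fab and remeasure all nine before choosing, accepting that none may bind. Evidence for this approach is narrow, so test the finalists against diverse natural junctions before manufacturing.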